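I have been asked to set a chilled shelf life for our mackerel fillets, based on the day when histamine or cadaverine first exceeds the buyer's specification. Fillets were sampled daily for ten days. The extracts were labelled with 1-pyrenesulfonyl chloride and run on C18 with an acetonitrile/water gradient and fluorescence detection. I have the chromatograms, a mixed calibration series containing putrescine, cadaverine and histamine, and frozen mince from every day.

The date depends first on which peaks I count as histamine. With this reagent, linear amines give one peak each, but fully labelled histamine can give three widely separated peaks, apparently isomers, all with excimer fluorescence. If I assign just one, I lose signal and bias the result whenever its share changes. Worse, the last can merge with cadaverine, so I could fail the fish on the wrong amine.

The evidence for this pattern is limited, so I will establish it on our column.

1. I will label each amine separately, alongside a reagent blank, at about pH 9.6 and 60 °C for 15 minutes with a few hundredfold excess of reagent, then quench with proline. The signal drops at pH 10 and above.

2. Exciting at 350 nm and detecting near 486 nm, I will search the entire gradient. I expect two histamine peaks before putrescine and one just after cadaverine.

3. Each candidate must grow with concentration and show excimer emission. If mass spectrometry is available, I will look for protonated, doubly labelled histamine near m/z 640. A missing label would subtract 264.

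4. I will adjust the gradient until cadaverine and its histamine neighbour reach a resolution of at least 1.5, rerunning the samples if necessary.

5. I will add together all confirmed histamine areas in every standard and sample.

6. I will compare calibration slopes in spiked mince and pure standards, since fish matrix can make results severalfold low, even with 1,7-diaminoheptane as internal standard. If they differ, I will spike portions before extraction, plot area against added concentration, and divide the intercept by the slope.

7. I will check recovery with independent spikes, because histamine can still read roughly a third low.

Only then will I plot both amines against storage day and see which crosses its limit first.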